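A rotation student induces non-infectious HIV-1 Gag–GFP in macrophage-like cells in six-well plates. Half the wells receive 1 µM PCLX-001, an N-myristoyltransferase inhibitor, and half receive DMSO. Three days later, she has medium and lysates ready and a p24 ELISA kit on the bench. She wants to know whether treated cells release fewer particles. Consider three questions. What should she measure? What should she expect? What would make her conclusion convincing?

Answer 1. She should measure pelleted Gag separately from total supernatant p24. After clearing the medium at 3,000 g for 10 minutes and saving an ELISA aliquot, she should spin the rest through 20% sucrose at roughly 120,000 g for one hour at 4°C. She then blots equal proportions of the pellets, along with the lysates, and expresses each readout as treated divided by DMSO.

Answer 2. She should expect the ELISA signal to rise, possibly about threefold, while the pellet band fades or disappears. Without myristate, Gag fails to assemble but apparently still exits in soluble form, which the kit also counts. The ELISA alone would therefore suggest that the drug promotes budding. Evidence for the size of the rise is limited to one engineered line.

Answer 3. Cellular Gag and viability should hold steady, while clickable myristate labeling falls in parallel wells. Spiking treated medium with DMSO supernatant should restore the pellet band. Finding Gag above the cushion would directly confirm the soluble material.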